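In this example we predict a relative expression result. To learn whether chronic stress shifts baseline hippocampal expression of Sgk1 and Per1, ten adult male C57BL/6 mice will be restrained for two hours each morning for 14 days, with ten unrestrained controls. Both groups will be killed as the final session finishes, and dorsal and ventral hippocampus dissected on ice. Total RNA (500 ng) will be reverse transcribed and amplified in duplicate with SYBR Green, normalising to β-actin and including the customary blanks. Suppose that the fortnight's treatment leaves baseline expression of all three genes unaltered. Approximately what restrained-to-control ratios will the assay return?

An unchanged baseline and a stable reference gene would give a ratio of 1, provided both groups were at baseline when sampled. Here, however, the restrained mice are killed at the end of two hours of stress, while the controls have been resting. For that difference to matter, the target genes would have to respond within two hours.

Both do. Sgk1 and Per1 are direct targets of the glucocorticoid receptor. Restraint raises corticosterone within minutes, and these transcripts rise over roughly the next 30 to 120 minutes, so collection falls within their acute response. Morning is also the low point of the corticosterone rhythm in mice on a normal light cycle, which sharpens the contrast with controls.

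Could fourteen days of repetition have abolished the response? Habituation may blunt it, but C57BL/6 mice generally still release substantial corticosterone during repeated restraint. Normalisation will not remove it either, because β-actin does not rise with the targets. A doubling of Sgk1 would bring its Ct forward by about one cycle, giving a ΔΔCt of −1 and a ratio of 2, whether the cause was one session or a fortnight of them.

To measure baseline, the mice should be killed about 24 hours after the last session, at the same time of day as the controls. A group restrained only once would show the acute response for comparison.

As designed, the assay should return ratios above 1 in both dorsal and ventral hippocampus, with their size depending on habituation. Rough estimates are **1.5 to 3 for Sgk1 and 1.3 to 2 for Per1**, produced by the final session despite no change in baseline.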